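What leaves a sample while you are preparing it?

Chemists capture fluorinated pollutants from milk extracts on amine-coated magnetic particles. Plain acetone releases these compounds, probably because their binding is partly hydrophobic. An acetone rinse intended to remove fat is therefore likely to take the pollutants too, leaving little to measure.

Marine biologists collect microbes on fine filters, but the smallest cells slip through. The catch contains too few cells overall, and too large a share of big ones. In both procedures, the discarded liquid contains some of the answer.

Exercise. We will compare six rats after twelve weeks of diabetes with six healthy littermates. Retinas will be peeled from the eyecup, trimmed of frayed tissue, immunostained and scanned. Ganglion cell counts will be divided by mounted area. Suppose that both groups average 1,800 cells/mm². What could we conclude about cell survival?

Solution. Trimming selects tissue by position, and selective recovery lowers totals and can distort averages. The scraps correspond to the rinse and the filtrate. As with the filter, what escapes is atypical: it is the sparsely populated edge. Diabetic retinas may lose more of it, which would lift their density and could cancel a real loss of around a tenth. Equal means would not establish equal survival.

Peripheral loss inflates whole-mount density and reduces total counts, so neither is a safe comparison. Unlike a liquid fraction, torn scraps are hard to recover and assay, so match the tissue that remains. Mark the superior pole, digitally close the relief cuts, and overlay all twelve outlines at the optic disc. Compare densities only where all twelve overlap, using one value per rat.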